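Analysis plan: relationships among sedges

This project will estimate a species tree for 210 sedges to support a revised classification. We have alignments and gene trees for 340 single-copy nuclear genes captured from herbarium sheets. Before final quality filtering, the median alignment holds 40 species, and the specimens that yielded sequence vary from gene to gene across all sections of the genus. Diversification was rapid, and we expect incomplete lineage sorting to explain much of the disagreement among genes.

Step 1. After filtering, we will calculate each gene's missing fraction as 1 − (species present/210) and inspect a presence matrix ordered by section. The amount and pattern together determine the method. Current counts indicate about 81% missing, scattered throughout.

Step 2. If this holds, we will run Asteroid, unweighted ASTER and ASTRAL-III, expecting Asteroid to be the most accurate of the three. The customary choice, hybrid weighted ASTRAL, can do worse than ASTRAL-III on loci this sparse, even when gene trees are noisy. Inputs will be the original, uncollapsed trees, because adding supports can arbitrarily resolve polytomies among identical sequences.

Step 3. If missingness exceeds 90%, ASTRAL-III may become unreliable, so we will add Asteroid's splits to its search.

Step 4. If the final matrix differs, the choice will change. Scattered absences up to about 60% call for hybrid weighted ASTRAL. Between 60% and 80%, we will compare it with ASTRAL-III. Clade-restricted genes call for support-weighted ASTRID, although its accuracy is unestablished beyond a little under half missing. Weighted runs will retain weak branches and use aBayes supports, each rescaled as (3s − 1)/2.

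Step 5. Weighted ASTRID will provide a fast cross-check. It sums supports along the path between two species, counting terminal branches as one, averages over genes containing both, imputes unobserved pairs, and builds a balanced minimum evolution tree. We will verify that imputation is enabled and interpret the tree cautiously, since ASTRID performs unevenly on very sparse data and is statistically inconsistent under random deletion.

Step 6. Clades that conflict between methods will be flagged and will not justify taxonomic changes.

Step 7. The thresholds have limited backing, and how Asteroid and unweighted ASTER rank against weighted methods is unknown. We will therefore simulate genes on a plausible sedge tree, impose our absences, re-estimate trees and supports from the reduced alignments, and compare Robinson–Foulds errors across paired replicates.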